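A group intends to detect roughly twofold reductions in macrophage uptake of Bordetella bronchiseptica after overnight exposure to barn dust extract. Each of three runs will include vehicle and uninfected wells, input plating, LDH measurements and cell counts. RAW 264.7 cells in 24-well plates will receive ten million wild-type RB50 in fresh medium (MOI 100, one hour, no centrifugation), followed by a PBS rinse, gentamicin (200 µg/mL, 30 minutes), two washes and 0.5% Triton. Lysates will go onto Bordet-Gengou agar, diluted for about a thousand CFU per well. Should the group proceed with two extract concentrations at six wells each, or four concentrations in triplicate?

A thousand colonies from ten million bacteria is one survivor in ten thousand, or about one per hundred macrophages. If extract halved that count, I would want to call it reduced uptake, but very little else needs to happen at that level. Fewer macrophages or leakier membranes would do it, although the cell counts and LDH should expose those. Unequal inocula are covered by input plating, and fresh medium makes a direct antibacterial effect of the extract unlikely.

What about bacteria that never entered a cell? Bordetella adheres well. If just one percent remained after the rinse, and gentamicin killed 99 percent of those, I would get the entire expected thousand without any uptake. The concentration is high, but thirty minutes is short, and I cannot assume it kills attached bacteria thoroughly enough. An extract that reduced sticking could then pass for one that reduced internalisation. Uninfected wells cannot reveal this because they contain no bacteria.

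If the counts came out flat, the same survivors could be responsible. With seven hundred outside and three hundred inside, halving uptake would lower the total by only fifteen percent. RB50 could also depress the intracellular share through type III cytotoxicity at this MOI, which the planned LDH readings on infected wells should flag. Extracellular survival is the risk that nothing listed measures, and extra replicates would not remove it.

As for allocation, twofold is modest against the usual scatter of these counts. With only three independent runs, I would rather have precise means within each than a fuller dose curve.

I would use two concentrations at six wells each, after one pilot comparing untreated macrophages with cytochalasin D-treated ones, which bind bacteria but internalise few, at 30, 60 and 120 minutes of gentamicin. If blocked wells yield under about a tenth of the untreated count at thirty minutes, the protocol stands. Otherwise, the group should adopt the shortest exposure that achieves this, and if none does, hold the extract runs until the killing step works.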